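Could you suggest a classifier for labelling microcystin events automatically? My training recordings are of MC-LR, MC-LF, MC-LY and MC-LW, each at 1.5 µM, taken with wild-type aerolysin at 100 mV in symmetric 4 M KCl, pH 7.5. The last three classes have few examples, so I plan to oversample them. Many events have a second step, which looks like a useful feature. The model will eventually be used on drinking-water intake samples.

Record the training set again before choosing a model. Aerolysin traps microcystins so effectively that micromolar loading creates two-level blockades, many of which fail to clear. Your second step probably reflects loading, and a model could learn it as a signature that dilute intake water will lack. Your small classes probably reflect an occupied pore, so oversampling would just multiply distorted examples.

Prepare MC-LR and MC-LF at 50 nM in cis, and MC-LY and MC-LW at 25 nM or lower. Acquire every class at 160 mV, since the three hydrophobic congeners leave too slowly at 100 mV. These levels rest on limited evidence, so verify that events have one level and return to baseline, and dilute further if they don't.

Gather over 500 events per class across three or more pores. Use 100 × (I₀ − I)/I₀ as the main feature, with I₀ the open current and I the blocked current. Start with one Gaussian per congener, test on a pore excluded from training, and confirm assignments in intake water by sequential spiking.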